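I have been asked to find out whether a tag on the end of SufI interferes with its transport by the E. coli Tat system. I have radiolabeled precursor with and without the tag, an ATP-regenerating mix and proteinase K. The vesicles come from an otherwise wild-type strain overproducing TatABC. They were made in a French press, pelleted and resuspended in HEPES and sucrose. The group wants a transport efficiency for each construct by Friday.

Do these vesicles need anything added? I would worry if they had been dissolved in detergent and rebuilt, or assembled from purified subunits. Such proteoliposomes carry too little of the glycolipid MPIase, and it has to be fused back in before they will transport. Mine went from the press straight into buffer, so they are intact inverted vesicles that still have their own supply. The strain also has cdsA under native control, which lets MPIase rise along with TatABC. I can use them as they are.

I will incubate each precursor with equal amounts of vesicles, 1 mM ATP, 1 mM MgSO4 and the regenerating mix for 45 minutes at 37°C. Then I will digest with 0.5 mg/mL proteinase K for 20 minutes at 25°C, precipitate with trichloroacetic acid and run a gel. Efficiency is the protected signal, precursor plus mature, divided by input after correcting for loading.

For each construct I also want a protonophore tube and a tube digested in detergent. If both lose protection, I can compare the two efficiencies directly.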